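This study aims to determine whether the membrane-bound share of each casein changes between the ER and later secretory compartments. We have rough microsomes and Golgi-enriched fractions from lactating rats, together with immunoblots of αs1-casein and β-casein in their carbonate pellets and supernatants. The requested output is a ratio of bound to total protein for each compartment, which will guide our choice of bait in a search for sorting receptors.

Ratios will come from new extractions. Carbonate leaves luminal casein behind, inflating the numerator, and flotation cannot correct this because some residue floats. We will open the organelles and dissociate their micelles for 30 minutes at 4°C using 0.1% saponin in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20. Washed pellets will supply the numerator, and any bait must also float. We anticipate that αs1-casein will qualify and β-casein will not. Since the improvement is documented only qualitatively, each preparation must release essentially all its protein disulfide isomerase while retaining calnexin.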